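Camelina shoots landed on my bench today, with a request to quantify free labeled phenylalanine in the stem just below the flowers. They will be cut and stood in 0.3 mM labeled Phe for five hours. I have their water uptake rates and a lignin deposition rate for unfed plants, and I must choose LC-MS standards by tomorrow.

Most people would subtract normal lignin consumption from uptake and treat the remainder as free Phe. That can overshoot a hundredfold, because the lignifying base apparently captures Phe first, and feeding seems to accelerate its consumption. In Arabidopsis, expect 20–30 times less free label above the basal 2 cm, despite uniform native pools. Camelina may differ, so I will first assay consecutive 2 cm pieces. I will provisionally center the upper-stem standards at one-twentieth of the basal labeled concentration, extend them about twentyfold each way, and adjust to those extracts.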